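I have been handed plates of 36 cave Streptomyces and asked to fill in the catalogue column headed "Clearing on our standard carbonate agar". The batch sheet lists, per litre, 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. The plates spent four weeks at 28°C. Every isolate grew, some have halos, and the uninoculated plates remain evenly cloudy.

The obvious thing is to score the halos as they stand and enter the others as negative on this agar. Is there any reason to distrust those negatives?

I would worry if the minimal medium contained glucose. Sugar can suppress clearing by cave Streptomyces on that base even when the colonies look healthy, and a screen run entirely with glucose may overlook most dissolvers. In that case I would want sugar-free plates before calling anything negative. But this batch sheet lists only carbonate, asparagine, salts and agar. No sugar went in, so there is none to remove, and these isolates have already had the appropriate test.

I will go ahead with ordinary scoring. I will hold each plate beside an uninoculated one, record growth, and mark the isolate positive if there is a clear zone around it. The rest go down as showing no detectable dissolution on this medium. The positive fraction is simply the number with halos divided by 36. I will attach the recipe and incubation conditions and send the completed column today.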